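The total GSK3β band on a western blot can fade after cells receive CHIR99021, a drug meant simply to block that kinase. The reason is unknown. If the total halved while the phosphorylated band held steady, phospho/total would double with no extra phosphorylated protein.

What I take from this reading is that a denominator has a behaviour of its own, and that repeating the blot would only repeat the distortion.

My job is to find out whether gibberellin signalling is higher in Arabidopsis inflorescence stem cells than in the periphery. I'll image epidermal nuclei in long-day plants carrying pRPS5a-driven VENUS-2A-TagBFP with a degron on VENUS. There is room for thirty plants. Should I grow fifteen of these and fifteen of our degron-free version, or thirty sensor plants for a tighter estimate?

I would again be comparing quotients across conditions, and extra replicates can't remove a systematic mismatch between numerator and denominator. TagBFP is my total band, and meristem position is my drug treatment. The match is only logical, since I can't say which fluorescent channel misbehaves, and I have no loading control to consult. Thirty sensor plants could give me a very precise overestimate of central signalling.

I know the direction only because it is established for this reporter: VENUS/TagBFP is lower at the centre even without a degron, for no known reason. So I'll split the space, confirm that the control is expressed in this generation's meristems, and image both lines identically. I'll map the control's baseline, calculate centre/periphery per plant, and divide the sensor mean by the control mean. After bootstrapping plants from both lines, I'll claim higher stem-cell signalling only if the interval lies below one.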